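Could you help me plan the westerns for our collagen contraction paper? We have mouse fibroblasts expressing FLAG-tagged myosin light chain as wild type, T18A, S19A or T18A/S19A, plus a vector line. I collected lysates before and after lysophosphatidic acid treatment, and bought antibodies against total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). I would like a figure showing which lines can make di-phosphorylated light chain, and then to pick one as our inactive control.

A figure labeled straight from the antibody names could report di-phosphorylation in S19A, which cannot carry both phosphates. T18 remains available to kinases such as Rho-kinase, and #3674 detects S19A phosphorylated at T18 alone on immunoblots. Ordinary SDS-PAGE hides the difference because the forms run together.

Expect #3674 bands for wild type and S19A, and pS19 bands for wild type and T18A. The double mutant should give neither. Then establish what the bands contain.

1. Blot every line, treated and untreated, with all three antibodies.
2. Use the vector line to distinguish endogenous from FLAG-tagged MLC. Do not normalize to the endogenous band, because overexpression can suppress it.
3. Run the same lysates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. This is the decisive step, since it separates zero, one and two phosphates from bottom to top.
4. Soak the gels for 30 minutes in transfer buffer with 2 mM EDTA, then for 15 minutes without EDTA, and transfer.
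5. Probe parallel membranes with each antibody. Using FLAG-tagged wild type as the reference, confirm that the S19A signal occupies the one-phosphate position and that the double mutant has no phospho-signal.
6. On the total-MLC membrane, divide each form's density by the sum of all three. Put these fractions in your figure.

Choose T18A/S19A as the inactive control, since either single mutant may retain function. If you add cell staining, validate it separately, because #3674 can barely stain S19A cells even when their lysate gives a band.

The expected pattern comes from this one antibody in porcine aortic endothelial cells, so your panel must confirm it in fibroblasts. It does not predict how strong the S19A band will be, and that band could be faint or missing if your stimulus drives little T18 phosphorylation.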